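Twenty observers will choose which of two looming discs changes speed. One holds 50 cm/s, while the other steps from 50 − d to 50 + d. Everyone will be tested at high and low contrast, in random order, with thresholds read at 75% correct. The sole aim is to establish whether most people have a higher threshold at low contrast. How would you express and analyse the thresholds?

Model answer: The change within one alternative is larger than the difference between alternatives, and either could guide the choice. Scoring the larger can overstate what an observer needs. Against ordinary speed discrimination, the full step would make equal sensitivity look 1.4 to 2 times worse, so that comparison would require (end speed − 50)/50.

This question, however, asks only which of two thresholds from the same design is higher. The quantities d, 2d and 2d/(50 − d) all rise together, so however much the score is inflated, no observer's ordering can reverse.

I would therefore use the conventional full step, labelled as such. I would fit accuracy against it at each contrast, read off the two thresholds, count the observers whose low-contrast threshold is higher, and apply a sign test against 50%.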